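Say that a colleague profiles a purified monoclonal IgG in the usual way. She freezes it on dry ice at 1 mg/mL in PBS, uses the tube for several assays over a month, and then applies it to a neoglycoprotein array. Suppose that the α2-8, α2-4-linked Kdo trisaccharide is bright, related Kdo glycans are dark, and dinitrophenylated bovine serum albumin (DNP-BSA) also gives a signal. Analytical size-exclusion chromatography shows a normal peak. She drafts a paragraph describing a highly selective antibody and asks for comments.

The paragraph should wait. Those two spots are the ones that IgG can begin to bind after freezing in plain PBS, and the false binding increases as a tube is refrozen. A bright trisaccharide beside dark relatives is therefore grounds for suspicion. The normal peak offers no reassurance, since affected samples can look normal by analytical size exclusion. DNP-BSA alone would not settle the matter either, as polyreactive antibodies also bind it.

The most useful step is to see how the antibody behaves without that history. She should make a fresh batch, promptly neutralize any acid eluate, and follow with preparative size exclusion, because acid can produce the same signals. After measuring concentration, she should divide it three ways. One portion stays unfrozen, one is frozen in PBS, and one receives a quarter of its volume of 1 M trehalose before freezing, for a final 0.2 M. Both frozen portions should undergo as many cycles as her original tube. She should treat a protein-specific control IgG identically, correct for dilution, and array everything together.

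If the signals arise only in plain-frozen material, they are handling artifacts, and she should flag the spots and use stabilizer. If the trehalose portion gains them too, she should try 1% BSA or stop freezing. If they are present before freezing, she should repurify and test again before interpreting them. If all the new portions are clean, the original hit has not reproduced and should not be claimed.

Should the old tube be all she has, preparative size exclusion followed by another array is the first thing to try, although it has not been shown to reverse freeze damage in particular.

From now on, she should add stabilizer before the first freeze, keep single-use aliquots at −80 °C, and write the specificity paragraph from clean material.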